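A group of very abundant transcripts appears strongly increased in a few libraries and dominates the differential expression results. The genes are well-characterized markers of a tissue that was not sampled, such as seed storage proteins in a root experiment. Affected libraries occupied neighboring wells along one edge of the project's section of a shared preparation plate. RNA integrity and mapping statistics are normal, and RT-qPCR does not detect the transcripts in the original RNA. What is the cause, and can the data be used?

The likeliest cause is cross-contamination from another project on the shared plate. The edge pattern suggests splashing, a leaking seal or pipetting carryover, and the negative RT-qPCR places it after aliquoting, provided the assay detects a positive control. Storage protein transcripts are so abundant that a trace produces huge fold changes without disturbing routine QC.

Ask the facility what occupied the adjacent wells, and look for a gradient away from that boundary. Variants in the offending reads may identify the donor. If contamination follows shared indexes better than position, consider index hopping, especially without unique dual indexes.

The data are probably usable if contamination is slight. Estimate it by dividing each marker's counts per million in an affected library by its value in the donor, or comparable public tissue, and taking the median. At around 1% or less, remove genes for which the donor could supply an appreciable share of reads, then renormalize and rerun. Deleting only the obvious markers leaves subtler false positives.

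Repeat the analysis without the affected libraries, trust conclusions that survive both ways, and report what you did. If contamination reaches several percent or coincides with one treatment, remake those libraries from the original RNA, alongside a couple of unaffected samples to measure the batch effect. The plate map and qPCR make a good case for a free repeat.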